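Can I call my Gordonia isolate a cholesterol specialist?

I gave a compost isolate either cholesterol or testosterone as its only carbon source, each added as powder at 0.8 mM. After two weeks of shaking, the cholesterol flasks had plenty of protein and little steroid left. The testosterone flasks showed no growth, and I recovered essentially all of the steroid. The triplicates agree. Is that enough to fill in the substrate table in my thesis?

Your testosterone was supplied only as powder, so that negative is still open. A strain can grow on cholesterol unaided yet need a carrier for testosterone, even though testosterone is more soluble. Neither solubility nor success with another steroid tells you what a pair needs.

Repeat the testosterone test with no carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol. Try both carriers, because either may work where the other fails. Check first that your isolate tolerates those levels on a familiar substrate.

Give each condition an inoculated steroid-free control and an uninoculated steroid control. Subtract the steroid-free protein to get net growth. Extract whole cultures, look for metabolites, and calculate removal as 1 − (steroid in culture ÷ steroid in uninoculated control). Reproducible growth with removal in any one condition establishes sole-carbon use.

If all three fail, repeat them with an extra substrate that the isolate grows on. Should nothing happen then, enter "not detected" in your table and list the conditions.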